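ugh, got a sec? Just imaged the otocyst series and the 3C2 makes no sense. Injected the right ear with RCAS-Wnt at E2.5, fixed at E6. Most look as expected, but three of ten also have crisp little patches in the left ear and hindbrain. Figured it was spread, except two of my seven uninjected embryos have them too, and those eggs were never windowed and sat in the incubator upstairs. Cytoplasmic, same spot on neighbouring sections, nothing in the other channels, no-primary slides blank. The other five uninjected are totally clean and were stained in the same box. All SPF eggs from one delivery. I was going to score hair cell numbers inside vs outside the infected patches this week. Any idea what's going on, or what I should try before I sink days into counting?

My bet is that some of those eggs came with their own gag. Even SPF chickens carry endogenous proviruses, and some make p19 in crisp patches that look just like RCAS, in only some embryos of a batch. Egg-transmitted exogenous ALV is a distant runner-up. Unwindowed eggs make your virus very unlikely. Spread could still explain some injected embryos, but 3C2 can't tell you which, and neither can p27, which is co-expressed.

I'd hold off counting and do this:

1. Map infection by envelope on adjacent sections. Common RCAS vectors are subgroups A to D and the endogenous loci are E, so use antiserum specific to your subgroup (anti-A starts at 1:5000) or an in situ against the subgroup-specific part of gp85. Validate it first, with a secondary-only slide for the antiserum: injected ears should stain and the uninjected embryos' patches shouldn't.

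2. Run an in situ for your Wnt too, since envelope doesn't prove expression. If the ear normally expresses that Wnt, compare with the uninjected pattern. Avoid gag or pol probes, which also detect endogenous virus.

3. If that's ambiguous, scrape spare sections and PCR with one primer in the vector and one in the insert. Keep the product short for fixed tissue, and include an infected right ear as a positive control. Finding your construct in an uninjected embryo would send me looking for a labelling mix-up or PCR contamination.

4. Give the supplier the lot number and ask about the flock's gs antigen and chf status and recent ALV testing. Request gs-negative, chf-negative eggs next time, and stain every fifth section from about eight uninjected embryos per delivery. That screens the flock but can't clear an individual embryo.

The series is probably salvageable. Define patches by envelope and ectopic Wnt in all ten, since a clean left ear doesn't exclude resident gag in the right. Score blind, dropping any you can't map. If neither marker works, repeat with a tagged construct.

Also, Wnt is secreted, so cells just outside a patch may respond. Compare with matched positions in an uninfected left ear too.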